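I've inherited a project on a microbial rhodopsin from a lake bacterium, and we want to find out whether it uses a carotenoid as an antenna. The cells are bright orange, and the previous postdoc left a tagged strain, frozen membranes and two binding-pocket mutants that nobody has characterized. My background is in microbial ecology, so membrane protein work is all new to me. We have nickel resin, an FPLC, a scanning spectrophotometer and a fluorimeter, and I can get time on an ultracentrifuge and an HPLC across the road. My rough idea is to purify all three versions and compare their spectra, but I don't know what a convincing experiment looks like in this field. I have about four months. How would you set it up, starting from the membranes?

The convincing experiment is a fluorescence excitation spectrum showing that light absorbed by the carotenoid produces retinal emission. Orange color and copurification alone don't establish transfer.

- In month one, practice on wild type and sequence the mutants. Solubilize membranes at about 5 mg protein/mL in 1% DDM, 50 mM Tris pH 8 and 300 mM NaCl for two hours, cold and dark. Spin at 100,000 g for 45 minutes. Bind to nickel, wash with 20 mM imidazole and elute with 250 mM, keeping 0.03% DDM throughout.
- In month two, purify all three, ideally finishing with gel filtration. Record absorption and identify the bound pigments by HPLC.
- In month three, scan excitation from 400 to 620 nm, detecting near 720 nm through a long-pass filter. Emission is very weak, so use wide slits, averaging, lamp correction and absorbance near 0.1. Around pH 5.5 often improves the signal. Carotenoid bands in this spectrum, compared with absorption, give the transfer efficiency.
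- Keep month four for independent repeats.

As a control, bleach the retinal with hydroxylamine and light, which should abolish the emission. The mutants are informative only if they still bind retinal.

If purification strips the carotenoid, add back extracted cell pigments and repurify. If the signal is too weak, find a collaborator with ultrafast transient absorption. Read Balashov and Lanyi's xanthorhodopsin work first, as it is your template.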